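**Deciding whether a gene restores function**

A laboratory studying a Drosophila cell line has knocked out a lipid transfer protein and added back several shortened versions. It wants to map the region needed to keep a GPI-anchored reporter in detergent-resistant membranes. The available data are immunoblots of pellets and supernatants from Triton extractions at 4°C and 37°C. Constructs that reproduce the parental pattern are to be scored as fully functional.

Scoring rescue requires a third, intermediate temperature. Weak and strong associations can both survive cold detergent and both fail in warm detergent, making partial rescue look complete. Test parental cells around 20°C, a provisional value, and adopt the temperature at which the reporter is just becoming soluble. Holding temperature and time constant, extract every line, including the knockout, in at least biological triplicate. Compare pellet/soluble ratios by Welch's t-test. A construct whose ratio falls below the parent's has not fully restored association, however normal it appears at the extremes.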